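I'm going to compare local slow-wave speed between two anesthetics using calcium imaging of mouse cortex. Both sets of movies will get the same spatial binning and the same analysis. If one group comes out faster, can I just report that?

Not yet. Coarser pixels can reverse the ranking even when both groups are treated identically. They can also make waves more planar, so tidy fronts are no safeguard. Evidence for the reversal is limited, so test your movies. Downsample the originals in steps to your intended bin size, redetect waves with rescaled clustering settings, and plot both groups' speed and planarity against spacing. Don't treat the smallest pixels as ground truth. If one group always leads, report that with the spacings tested. Otherwise, report that the ranking depends on scale.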